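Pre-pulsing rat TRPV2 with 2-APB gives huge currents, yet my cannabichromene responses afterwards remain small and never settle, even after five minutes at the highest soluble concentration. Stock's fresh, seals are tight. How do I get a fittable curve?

Prime with heat instead, then record at 42 °C. A 2-APB pulse may not sensitize rat TRPV2 as heat does, and even sensitized responses can be too slow to settle at room temperature.

In calcium-free, agonist-free solution at -70 mV, ramp once to about 60 °C at 5 °C/s, confirming activation near 55 °C. Hold at 42 °C and apply ascending concentrations, each to a plateau. Subtract the 42 °C baseline and fit an apparent EC50 for heat-primed channels. Use one cell per coverslip, and heat vehicle and untransfected controls identically. This may not work for every cannabinoid, so check that currents level off with both time and concentration.

If they don't, or you can't heat, fit potentiation of 2-APB. Find a 2-APB concentration giving about 5% of maximum, trying 100 to 500 µM, then add 10 µM cannabichromene, or your soluble limit if lower. Run 10 µM cannabidiol, a strong potentiator, on separate cells as the positive control. Move the big 2-APB pulse to the end, since strong activation changes subsequent responses.

For that curve, record a brief response to low 2-APB, apply cannabichromene for three to five minutes, then apply both together. Finish with saturating 2-APB plus cannabidiol for normalization. Cover about 0.03 µM to the solubility limit in half-log steps, with one concentration per cell, five or more cells per point and matched DMSO. Include vehicle runs, and check at a low concentration that doubling the preincubation adds nothing. Choose modestly expressing cells and compensate series resistance, because huge currents will flatten the top of the curve artificially. Report the fit as an apparent EC50 for potentiation, stating the 2-APB concentration and exposure time.

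If cannabidiol works and cannabichromene doesn't, check delivery next, since even fresh cannabinoid disappears into plastic. Use glass reservoirs and short PTFE lines, dilute just before use, and measure the outflow by HPLC if you can. Rinse with ethanol and then buffer between cells, and change the coverslip.

If delivery is fine, see whether cannabichromene reduces cannabidiol's potentiation, which could give you an IC50 instead. Otherwise, report its response at a fixed time and concentration as a fraction of maximum, with the EC50 undetermined.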